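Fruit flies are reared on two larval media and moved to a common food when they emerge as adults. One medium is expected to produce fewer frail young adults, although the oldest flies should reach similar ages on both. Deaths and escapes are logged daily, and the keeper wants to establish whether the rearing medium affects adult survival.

The expected benefit is confined to young adults. At each death time, suppose d of n flies die, and a fraction p of those at risk came from one medium. Equal mortality gives that group expected deaths E = dp, with variance V = dp(1−p)(n−d)/(n−1). Combining observed deaths O across times gives Z = Σw(O−E)/√(Σw²V), approximately standard normal.

Logrank sets w = 1, letting late terms dilute or cancel early ones. Therefore prespecify w = n, the generalized Wilcoxon test. Report both, and bound the effect using the confidence interval for the Kaplan-Meier mean difference.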